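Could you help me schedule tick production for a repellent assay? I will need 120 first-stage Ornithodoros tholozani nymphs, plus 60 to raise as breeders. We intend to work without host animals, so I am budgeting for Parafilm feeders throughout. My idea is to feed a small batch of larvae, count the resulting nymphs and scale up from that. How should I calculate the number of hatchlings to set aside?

A nymph count is the outcome of three events: a larva engorges, survives and moults. Your plan is vulnerable at the first, because these larvae are poor membrane feeders in bench experience. You could end up scaling from a yield close to nothing.

Base production on overnight immersion. It has not been proven to beat membranes, but it has carried one population of your species through successive generations.

Store the larvae in darkness at 25°C and 80% relative humidity until 14–32 days after hatching. Get heparinized bovine blood that is PCR-negative for Borrelia and at most seven days old. Set up a few 1.5 mL conical tubes, each with five larvae in 100 µL, and leave them overnight in a water bath at 35°C, noting the duration. Next morning, draw off the blood, give three washes of phosphate-buffered saline and dry the larvae on tissue.

Put the engorged ones back under storage conditions, one per tube, with breathable tape inside the lid over two holes. Give the unfed ones another chance after a week.

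Tally engorgement, deaths and moults, then calculate y, the nymphs obtained divided by all larvae exposed. You need 180/y hatchlings, plus a margin for pilot uncertainty. If y were one half, that would mean at least 360. Expect fewer than a tenth to die on average, but don't substitute survival for y.

Move your breeders to Parafilm, feeding five of the same stage over 1.5 mL of blood at 37°C for an hour. Coat their side with lipids extracted from acaricide-free dog hair using 2:1 chloroform and methanol, letting all solvent evaporate in a fume hood. Stick to one hair source as a precaution, and prick the film with a 23-gauge needle for first-stage nymphs.

Allow roughly 8–18 months per generation, and reserve your hatchlings according to the immersion yield.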